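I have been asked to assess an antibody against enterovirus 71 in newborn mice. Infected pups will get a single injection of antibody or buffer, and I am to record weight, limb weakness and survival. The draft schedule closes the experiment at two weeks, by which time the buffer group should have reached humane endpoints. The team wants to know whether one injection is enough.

What would a living pup at two weeks tell me? It could be cured, or merely slower to sicken. In mice infected with some lyssaviruses, one antibody dose can keep animals well while controls die, only for virus to surge in the brain two to three weeks after treatment. Not every lab finds that, and I cannot assume it of enterovirus 71. But this virus also invades the nervous system, and our schedule would hide a relapse, so I should look.

I need an early-dosed and a later-dosed group, weighed and scored to about day 100. For each, I will set survival at the last control death beside survival at the end.

I must also freeze brains from sick controls. If a treated animal declines late, I will measure its brain viral RNA and call it delayed disease if the load is comparable to theirs. A faint positive would not be enough. If none decline, I can report durable protection for that regimen over that period.

I will amend the protocol to cover weaning and housing through day 100.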